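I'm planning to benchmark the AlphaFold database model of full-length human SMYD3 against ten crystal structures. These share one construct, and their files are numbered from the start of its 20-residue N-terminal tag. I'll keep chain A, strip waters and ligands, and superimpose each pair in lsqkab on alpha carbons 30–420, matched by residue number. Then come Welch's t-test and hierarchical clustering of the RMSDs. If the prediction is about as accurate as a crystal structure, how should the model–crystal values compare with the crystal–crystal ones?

I first need to know whether a residue number means the same thing in both files. The AlphaFold model uses native numbering, whereas the crystals count the 20-residue tag, so crystal residue 30 is native residue 10. Matching by number pairs every model alpha carbon with one 20 positions away in sequence. This error cancels between crystals, which share the offset, but affects every model–crystal comparison.

Could the fitting method matter as much? Lobe movements or flexible loops might shift a global RMSD by tenths of an ångström, perhaps one. Residues 20 apart, however, are typically separated by roughly 15–25 Å, and no rigid superposition can repair that.

As planned, I expect crystal–crystal values of roughly 0.3–1 Å and model–crystal values of roughly 15–20 Å, even for a perfect prediction. Welch's test would look overwhelmingly significant and the model would cluster alone, purely because of numbering.

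I would subtract 20 from the crystal numbers, confirm that paired residue identities agree, and fit native residues 10–400, keeping only those present in every structure. An equally accurate model should then give values overlapping or slightly above the crystal–crystal range. I would judge that overlap directly, since pairwise RMSDs share structures and violate Welch's independence assumption.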